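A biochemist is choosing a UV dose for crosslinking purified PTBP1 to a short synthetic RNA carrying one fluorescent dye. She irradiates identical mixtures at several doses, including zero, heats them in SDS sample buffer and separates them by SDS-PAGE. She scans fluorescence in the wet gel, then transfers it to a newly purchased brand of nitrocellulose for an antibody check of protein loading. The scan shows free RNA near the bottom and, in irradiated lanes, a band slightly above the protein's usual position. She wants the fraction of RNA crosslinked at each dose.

The calculation follows from what determines where the label sits when it is measured.

When RNA is imaged on a CLIP membrane, the signal includes both complexes and any uncrosslinked RNA the nitrocellulose has kept. That remainder depends on the product, commonly approaching a tenth of the signal and now and then reaching a fifth or more. Even a membrane with little contaminating RNA can retain a good deal. Although eCLIP enrichments are usually little affected, a new brand would call for comparing UV and no-UV samples on both products.

Here, however, fluorescence was recorded in the gel before transfer. The nitrocellulose cannot have contributed to it, so ordinary band quantification applies.

Heating in SDS disrupts noncovalent binding. Unattached RNA then runs ahead, while covalently attached RNA travels with PTBP1. Each RNA carries one dye, so the shifted intensity is S = kC, where C is the amount crosslinked and k is the signal per unit of RNA. Likewise, the free band gives F = kU for the unattached amount U. Provided the dye is about equally bright in both bands, k cancels:

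Fraction crosslinked = C/(C + U) = S/(S + F).

She can proceed as follows.

1. She chooses a scan in which neither band is saturated, so that intensity remains proportional to amount.
2. She measures the shifted and free bands in every lane and subtracts nearby gel background from each.
3. She calculates S/(S + F) within each lane, which also cancels small loading differences.
4. She plots that fraction against dose, with the zero-dose lane as the baseline.
5. She selects the lowest dose giving adequate product without obvious degradation or bleaching.

She can read the shifted band as crosslinked RNA, and the new brand gives her no reason to add a membrane comparison.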